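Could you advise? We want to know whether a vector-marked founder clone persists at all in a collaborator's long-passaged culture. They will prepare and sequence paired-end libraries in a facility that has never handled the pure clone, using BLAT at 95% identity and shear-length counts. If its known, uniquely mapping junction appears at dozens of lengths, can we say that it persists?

Most people would worry about carry-over from the pure clone, but that facility has never had it.

The other thing I notice is the fixed cutoff, since rigid criteria can shut out whole groups, as sorting on the marker GL7 misses some mutated B cells. In integration data, an identity filter can remove even a dominant clone, probably through reference differences, and shear lengths understate large ones. Both may happen in your sample.

To mislead you, though, they would need a conclusion based on absence or proportion, and you ask only about presence. Discarding reads cannot create the founder's junction, and dozens of lengths indicate many separate molecules. Run the pipeline as it stands, and if you get that result, report that the clone persists.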